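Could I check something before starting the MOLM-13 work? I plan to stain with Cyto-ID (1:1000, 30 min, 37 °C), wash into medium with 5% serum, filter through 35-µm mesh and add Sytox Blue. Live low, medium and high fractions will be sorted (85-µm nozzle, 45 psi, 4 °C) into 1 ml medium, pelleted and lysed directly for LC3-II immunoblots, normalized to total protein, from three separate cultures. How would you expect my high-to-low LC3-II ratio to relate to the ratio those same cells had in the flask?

LC3-II can turn over within tens of minutes at 37 °C, so the question is whether handling gives the fractions time to change differently. Staining is brief, and you wash into medium with serum, so there is little starvation stimulus. Could sorting itself induce autophagy? The shear is momentary, these settings are routine for a small suspension line, and at 4 °C both LC3 lipidation and lysosomal degradation nearly stop. You then lyse without a warm recovery in which a response could develop, and any small proportional shift shared by the fractions cancels. With collection and spinning kept cold, your high-to-low ratio should be close to the one those cells had in the flask.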